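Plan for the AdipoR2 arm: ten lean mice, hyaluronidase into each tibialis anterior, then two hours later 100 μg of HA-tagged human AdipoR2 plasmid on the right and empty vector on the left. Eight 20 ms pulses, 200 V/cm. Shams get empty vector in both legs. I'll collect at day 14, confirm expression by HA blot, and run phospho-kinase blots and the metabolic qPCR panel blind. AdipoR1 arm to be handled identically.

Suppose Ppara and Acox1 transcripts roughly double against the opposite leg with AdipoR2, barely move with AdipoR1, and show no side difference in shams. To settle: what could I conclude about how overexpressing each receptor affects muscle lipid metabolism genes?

Electrotransfer expresses the plasmid locally, so the opposite leg controls for injury, DNA load and circulating adiponectin, while shams exclude a side bias. Could the human receptor shift the mouse's own two? Any shift from the procedure affects both legs, and any caused by the transgene is part of the effect of overexpression, so neither undermines the comparison.

With comparable expression confirmed on the HA blots, I can conclude that AdipoR2 overexpression roughly doubles Ppara and Acox1 transcripts in lean tibialis anterior at day 14, whereas AdipoR1 has little effect on them. This supports AdipoR2 preferentially promoting expression of these PPARα-pathway fatty acid oxidation genes.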